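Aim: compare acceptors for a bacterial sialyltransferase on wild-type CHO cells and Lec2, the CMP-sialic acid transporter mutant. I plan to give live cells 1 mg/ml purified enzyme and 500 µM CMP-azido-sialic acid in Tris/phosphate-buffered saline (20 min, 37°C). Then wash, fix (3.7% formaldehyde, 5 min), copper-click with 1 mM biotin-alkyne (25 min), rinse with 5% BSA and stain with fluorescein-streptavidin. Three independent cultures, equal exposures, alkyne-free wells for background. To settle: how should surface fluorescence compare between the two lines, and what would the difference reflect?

I'll start with what each surface offers the enzyme. Wild-type CHO cells cap much of their terminal galactose with α2,3-linked sialic acid. Lec2 cells deliver very little CMP-sialic acid into the Golgi, so that galactose stays exposed. Since enzyme and donor are supplied outside the cell, the transporter defect cannot hinder labelling.

Could the enzyme erase the contrast? Some bacterial sialyltransferases also remove sialic acid, and 1 mg/ml is generous, so a few wild-type sites might be uncapped and relabelled. Some α2,6 enzymes can also modify galactose that is already capped. To equalise the lines, though, these routes would have to match direct transfer onto abundant free galactose within 20 minutes. I would expect some narrowing at most. A true α2,8 enzyme would favour wild type because it needs sialylated acceptors, but nothing here points to that class.

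I also notice that alkyne-free wells miss any nonspecific attachment of biotin-alkyne during the click reaction. That background should be similar in both lines, so it would compress the ratio without reversing it. An enzyme-free well taken through the full click would measure it if an exact ratio matters.

With the usual galactose-directed enzyme, I expect Lec2 to be clearly brighter, with weaker wild-type labelling from incompletely capped glycans. The difference reflects more accessible, unsialylated galactose acceptors, largely LacNAc on N-glycans, rather than more total glycan or more native sialic acid.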